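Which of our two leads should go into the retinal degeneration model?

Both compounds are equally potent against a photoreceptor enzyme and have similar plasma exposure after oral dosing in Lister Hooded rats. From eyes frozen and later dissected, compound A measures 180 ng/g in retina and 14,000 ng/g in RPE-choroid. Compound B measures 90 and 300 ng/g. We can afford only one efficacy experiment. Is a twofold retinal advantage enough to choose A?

You cannot rank them yet. Retina from frozen eyes usually brings some pigment along. If just 1% of your sample were RPE-choroid, it would account for 140 of A's 180 ng/g while barely affecting B, reversing your ranking. Repeat the measurement with a short fixation, which helps the layers part cleanly.

1. Settle the extraction first. Incubate 1 µM compound with 1 mg/mL melanin for two hours, spin, and measure recovery from the pellet. For strong binders, try 4:1 ethanol:water containing 100 mM ammonium hydroxide.
2. Right after euthanasia, with the eye in place to prevent collapse, take about 10 µL of aqueous through the cornea using a 30G syringe. Make a 20G puncture 2 mm behind the limbus and collect about 6 µL of vitreous with a pulled, broken-tipped glass capillary. Freeze both.
3. Remove and trim the eye. Give it 90 minutes in 2 mL of 10% neutral buffered formalin at room temperature. This step matters most, as underfixed tissue stays soft and overfixed tissue turns brittle.
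4. Blot, cut around the limbus, and take out the cornea, iris-ciliary body and lens.
5. Quarter the cup, clear leftover vitreous, and release the retina at the optic nerve and ora serrata. Lift it, remove dark flecks, and discard badly contaminated pieces.
6. Strip the RPE-choroid off the sclera, avoiding ciliary remnants. Weigh and extract each tissue.
7. Examine spare samples histologically. Absorbance only detects pigment contamination from about 1% upward, which is already too much for A.
8. For each compound, fix one eye and leave the other fresh. Assay retina, RPE-choroid and sclera together, and calculate recovery as 100 × fixed/fresh. Left-right differences in the unfixed fluids indicate the noise.

Pigmented eyes should retain most of the drug, but the evidence is narrow. Pooled recovery cannot exclude shifts between layers, and a formaldehyde-reactive lead needs its own validation.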